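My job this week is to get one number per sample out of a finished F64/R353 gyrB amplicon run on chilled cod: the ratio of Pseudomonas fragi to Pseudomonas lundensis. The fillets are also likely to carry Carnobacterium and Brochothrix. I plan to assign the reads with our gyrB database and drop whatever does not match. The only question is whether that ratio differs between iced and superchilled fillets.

These primers also amplify parE in Firmicutes, so dropping unmatched reads will lose most of the Carnobacterium and Brochothrix signal. If I wanted whole-community percentages, I would need to assign against both genes.

But both my species are Proteobacteria and yield only gyrB here, so neither loses reads. The missing Firmicutes change the total, which cancels: (fragi / total) / (lundensis / total) is just fragi / lundensis. I'll keep the gyrB-only database, divide one count by the other for each fillet, and compare log ratios between storage treatments.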